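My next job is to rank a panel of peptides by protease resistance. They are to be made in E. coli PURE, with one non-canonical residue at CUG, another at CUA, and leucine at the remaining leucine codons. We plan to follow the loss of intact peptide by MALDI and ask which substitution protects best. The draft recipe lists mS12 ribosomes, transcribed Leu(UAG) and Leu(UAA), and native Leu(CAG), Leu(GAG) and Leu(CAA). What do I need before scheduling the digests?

The ranking depends on each residue sitting where the gene puts it. A peptide with the two residues swapped even has the intended mass, so the digest spectra could hide a mistake.

That makes the tRNA list my first edit. This mixture divides the leucine codons little better than an entirely native set, apart from improvements at CUG and CUU, and hyperaccurate ribosomes don't rescue it. The three retained natives cause the extra sharing, although the mechanism is unsettled.

I'll keep the mS12 ribosomes and use precharged, unmodified transcripts for all five isoacceptors. Because we're loading non-canonical residues, I'll begin at 15 µM apiece and budget for around a quarter of the canonical yield. Next I'll translate single-codon reporters and inspect their masses, especially at CUA and UUA. Any tRNA losing its own codon goes up toward 30 µM, followed by another fidelity check.

The digests will go on the calendar once the all-transcript mix passes those reporters, and I'll make the panel at four times our usual volume.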